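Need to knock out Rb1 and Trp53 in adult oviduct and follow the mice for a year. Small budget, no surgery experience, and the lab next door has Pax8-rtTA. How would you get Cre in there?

I'd import Ovgp1-iCreERT2 and induce with tamoxifen. It needs no surgery, is largely restricted to oviduct epithelium, and adds only one transgene to your four floxed alleles. The line came from Kathleen Cho's lab at Michigan, so ask there about availability.

The free Pax8-rtTA is tempting, but it also needs TetO-Cre and recombines in kidney and endometrium, among other sites. The pair can also leak in thymic epithelium without doxycycline, even when the oviduct is clean. With the whole RB family disabled, the thymus overgrows and fatally impairs breathing within about two months. Your Rb1 deletion may be milder because p107 and p130 can compensate, but survival to a year is uncertain. One lost cohort would cost more than the import.

Breed Cre-positive, doubly homozygous floxed males to Cre-negative floxed females, allowing nine months or so to reach your first cohort. At six to eight weeks, a reasonable starting regimen is tamoxifen in corn oil at 75 to 100 mg/kg intraperitoneally, daily for three to five days. Pilot it in three or four females, and check both deletions by PCR two weeks later in oviduct, ovary, uterus and thymus. Include oil-treated controls and tamoxifen-treated Cre-negative littermates, since tamoxifen itself affects the reproductive tract.

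If you can't get that line, use Pax8-rtTA;TetO-Cre with 2 mg/mL doxycycline in sweetened water for two weeks, but age a few induced and uninduced mice for four to six months before committing. Watch their breathing, and compare thymus weight and histology with Cre-negative littermates. If the thymus overgrows, change routes, since less doxycycline won't fix the leak. Adenoviral Cre or plasmid electroporation into the oviduct is better if a collaborator can do the surgery, as it saves the driver crosses. Injection into the bursa is easier, but also hits the ovarian surface.

If you need invasive cancer within the year, be aware that Rb1 and Trp53 loss alone may give mostly early lesions. The established oviduct models add Brca1 loss, often with Nf1, and can still take many months, so decide that before breeding. At collection, section through the whole oviduct, especially the distal end, because early lesions are invisible by eye.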